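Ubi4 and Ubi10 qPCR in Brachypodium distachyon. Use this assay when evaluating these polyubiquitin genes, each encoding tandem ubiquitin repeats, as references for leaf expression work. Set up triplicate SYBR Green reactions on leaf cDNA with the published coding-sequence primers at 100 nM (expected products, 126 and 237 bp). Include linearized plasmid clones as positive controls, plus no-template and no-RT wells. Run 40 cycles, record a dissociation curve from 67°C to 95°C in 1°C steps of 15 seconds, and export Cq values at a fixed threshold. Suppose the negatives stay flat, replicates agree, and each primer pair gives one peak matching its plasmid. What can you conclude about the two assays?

If these assays were wrong despite clean controls, I'd suspect where the primers bind. Ubiquitin repeats are 228 bp long and very similar, so coding-sequence primers can probably anneal in several, giving the intended product plus versions longer by multiples of 228 bp. Short products are favoured, but 354 and 465 bp amplify readily too.

Would the melt expose that? Those products have nearly the same composition, and length affects melting temperature only weakly at these sizes, so 1°C steps could easily merge them. A plasmid carrying the repeats would produce the same mixture and a matching peak. Synonymous differences might confine each primer to one site, but nothing here establishes that. Extra products would add SYBR signal and shift Cq, and related ubiquitin transcripts could contribute as well.

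I'd conclude that both assays are reproducible, without detectable contamination or genomic signal, but I wouldn't call them specific, because a hidden ladder is quite likely. I'd run the cDNA and plasmid products on a gel, looking for 126, 354 and 582 bp or 237, 465 and 693 bp, and sequence the bands. If ladders appear, I'd redesign in the unique 3′ UTRs before assessing efficiency and reference stability.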